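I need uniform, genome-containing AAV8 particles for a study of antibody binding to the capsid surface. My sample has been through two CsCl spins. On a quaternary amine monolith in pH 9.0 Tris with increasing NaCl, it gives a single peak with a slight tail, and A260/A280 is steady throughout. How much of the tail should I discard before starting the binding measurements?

Trimming the tail is customary, but in your buffer a second kind of full capsid can lie beneath the peak itself. It has the usual genome and density, so neither absorbance ratios nor CsCl will distinguish it. Its main difference is an externalized VP1 N-terminus, with only slightly more deamidation, and that surface change could matter for binding. Rerun with 10 mM MgCl₂ in both gradient buffers, which separates these particles into a late peak, and keep the main full peak. Do not substitute 2 mM without checking, since its adequacy for AAV8 is unknown.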